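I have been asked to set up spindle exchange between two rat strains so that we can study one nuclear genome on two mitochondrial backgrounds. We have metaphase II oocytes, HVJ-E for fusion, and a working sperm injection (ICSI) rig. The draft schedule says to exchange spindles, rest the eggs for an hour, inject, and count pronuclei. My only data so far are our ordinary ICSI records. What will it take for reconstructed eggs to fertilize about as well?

The hour of rest worries me. In mice, aspiration and fusion can activate the egg even with HVJ-E, probably through calcium entry. Some spindles then enter anaphase before any sperm is present. A freshly fused membrane may also take injection badly. My main change will be to inject first and exchange immediately, in batches small enough that nothing waits.

1. I will inject each intact recipient away from its spindle.
2. I will move it straight into about 2.5 µM cytochalasin B for 5–10 minutes, keeping the dose low because leftover drug can block polar body extrusion.
3. I will remove its spindle with a pipette of 15 µm inner diameter.
4. I will take the donor spindle with a 12 µm pipette. In a 5:3:2 mixture of 10% polyvinylpyrrolidone, serum substitute, and cytochalasin medium, I will push out and swing off the cytoplasm on each side, sparing the membrane.
5. I will immediately dip half this karyoplast in HVJ-E for 40–60 seconds, place it under the recipient's zona, and press it against the membrane for 3–5 minutes.
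6. After fusion, I will wash thoroughly and culture.

My score will be zygotes with two pronuclei and a second polar body divided by reconstructed eggs, set beside ICSI-only controls. Carryover will be spindle-donor mitochondrial DNA copies over total copies by digital PCR.

These are mouse settings, and rats may need adjustments. Even in mice, the support comes from one laboratory and results elsewhere are mixed. I should therefore run both orders within sessions at matched egg age, with about 80 eggs each to detect a gap near twenty percentage points. I will also stain tubulin and DNA in some extra transfer-first eggs just before injection is due. Anaphase there would tell me that they had started without sperm.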